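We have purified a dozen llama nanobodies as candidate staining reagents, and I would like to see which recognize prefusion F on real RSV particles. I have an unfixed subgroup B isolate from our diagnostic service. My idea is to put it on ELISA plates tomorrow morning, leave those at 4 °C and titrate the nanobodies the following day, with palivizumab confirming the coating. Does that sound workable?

Do it all tomorrow. Try coating in PBS for one to two hours at 20 °C, then block and titrate immediately. Cold destabilizes many RSV clinical isolates, and a refrigerated day could remove enough prefusion F to make good nanobodies look poor. Palivizumab would miss this because it binds either conformation.

Add triplicate AM22 wells (P) alongside palivizumab (T), subtract blanks and record P/(P + T). Little is known about plate-bound virions, so compare fresh plates with ones held at each temperature. Allow cold storage only if that index survives the whole intended period.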